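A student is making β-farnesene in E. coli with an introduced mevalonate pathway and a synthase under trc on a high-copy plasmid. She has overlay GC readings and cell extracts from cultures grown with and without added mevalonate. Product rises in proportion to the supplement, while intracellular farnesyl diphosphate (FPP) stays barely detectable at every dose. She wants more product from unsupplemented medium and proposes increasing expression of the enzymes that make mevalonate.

Strengthening precursor supply is the standard move, and it fails when the synthase cannot consume what already arrives. That can happen with high-copy trc constructs, and it calls for a T7-driven synthase in a DE3 host with moderate upstream expression. A mass balance shows whether it applies here.

The FPP pool changes at a rate equal to supply minus synthase consumption minus other losses. At steady state, product formation therefore equals supply minus those losses. If the synthase is near capacity, added supply enlarges the pool, FPP inhibits mevalonate kinase, and output levels off. With capacity to spare, the pool stays small and output follows supply.

Her cultures convert extra mevalonate into product without accumulating FPP. The synthase is keeping up, and the shortage lies before mevalonate.

She should proceed as proposed and retain her host and trc construct. She can raise expression of the mevalonate-forming enzymes in modest steps, comparing each version with its parent. For each, titre is overlay concentration times remaining overlay volume, divided by aqueous volume.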